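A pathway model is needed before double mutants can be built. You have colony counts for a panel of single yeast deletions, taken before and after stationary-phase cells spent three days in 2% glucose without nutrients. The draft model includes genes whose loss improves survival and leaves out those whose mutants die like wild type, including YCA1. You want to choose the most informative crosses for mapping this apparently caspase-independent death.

**Likely problem:** The gene list may be incomplete. Killing can level off near 10 mM glucose, whereas 2% is 110 mM. That excess can conceal around three logs of protection, including protection from deleting YCA1. Crosses chosen from these counts could omit a whole branch.

**Remedy:** Before crossing, expose wild type to 0, 2, 4, 6, 8, 10, 20 and 110 mM under otherwise identical conditions. Find where killing first plateaus, with counts still above the detection limit. Repeat the single deletions at that concentration alongside 110 mM, and confirm that the low dose is not used up.

Compute S = final CFU / initial CFU and protection = log10(S_deletion / S_wild type). Estimate the difference in protection between doses with a confidence interval. Restore genes whose deletion protects only in low glucose to the model, marked as dose-dependent, and assay their double mutants at both concentrations.

**Limits:** A shorter incubation at 2% is not an established substitute. Support comes from one auxotrophic background, so let your retest decide. Until then, replace "caspase-independent" with "no protection detected at 2% glucose."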